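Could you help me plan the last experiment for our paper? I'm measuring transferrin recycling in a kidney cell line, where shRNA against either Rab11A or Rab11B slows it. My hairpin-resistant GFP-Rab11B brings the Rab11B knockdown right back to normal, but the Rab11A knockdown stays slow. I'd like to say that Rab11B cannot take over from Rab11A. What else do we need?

Spend that experiment on untagged Rab11B. GFP can spare enough function for self-rescue while preventing a protein from covering for its relative, so your control doesn't validate the negative result.

In Rab11A-depleted cells, compare empty vector, your fusion, and resistant untagged Rab11B and Rab11A, using separately expressed GFP as the marker. Include undepleted cells and blot for comparable expression. If untagged Rab11B restores recycling, it can substitute at that level. Keep your claim only if it fails while adequately expressed and still rescuing its own knockdown, and Rab11A succeeds.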